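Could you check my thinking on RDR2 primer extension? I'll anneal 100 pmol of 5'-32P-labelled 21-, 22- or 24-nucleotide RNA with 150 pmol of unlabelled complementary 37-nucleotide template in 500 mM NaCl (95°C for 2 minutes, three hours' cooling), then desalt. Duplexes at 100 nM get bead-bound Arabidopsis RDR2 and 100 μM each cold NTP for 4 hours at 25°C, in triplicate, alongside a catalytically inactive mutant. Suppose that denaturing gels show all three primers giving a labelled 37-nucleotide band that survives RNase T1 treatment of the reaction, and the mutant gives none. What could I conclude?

Let's follow the label, which starts on the primer's 5′ end. With a 1.5-fold excess of template, high salt and slow cooling, nearly all of the primer should end up in duplex. Desalting may lose some material, but duplexes of 21 to 24 base pairs will stay paired at 25°C in ordinary reaction buffer.

Could leftover primer fold back, or pair with another primer, and be extended? We should have very little free, and its weak self-pairing must compete with a perfect complement. Those products would also have lengths set by each primer's own pairing. For three different primers to converge on exactly 37 nucleotides that way would be quite a coincidence, whereas copying to the end of the template predicts it directly.

Next we have about 50 nM spare template, which RDR2 might copy without a primer. That could occupy some enzyme, but the product would be made from cold NTPs and be invisible. Even if labelled ATP survived from the kinase step at a concentration matching the primer, 100 µM cold ATP would dilute it roughly a thousandfold. Direct labelling of the template by leftover kinase would also appear with the mutant, and it doesn't.

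Finally, the label reaches the gel on a strand that has gained 16, 15 or 13 nucleotides. Untemplated tailing would be unlikely to stop at one shared length, and any single-stranded tail containing G would be cut by T1. Survival fits a paired product, while the inactive mutant ties its synthesis to RDR2's active site.

We can conclude that RDR2 extends 21-, 22- and 24-nucleotide RNA primers along a complementary template to its end, producing double-stranded RNA in vitro. A four-hour endpoint won't tell us whether it prefers one primer length, or whether it uses such primers in the plant.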